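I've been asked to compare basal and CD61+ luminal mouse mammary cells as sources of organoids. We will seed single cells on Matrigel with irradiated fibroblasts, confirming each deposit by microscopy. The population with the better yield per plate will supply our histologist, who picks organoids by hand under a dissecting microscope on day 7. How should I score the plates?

Doublets are the obvious worry, but checking each deposit deals with them.

More interesting is that scoring by eye would set a minimum size for two populations that grow differently. Such minimums shortchange whichever group runs small. Electrophysiologists who demand large currents, for instance, risk discarding valid recordings from tiny immune cells. Here, about half the luminal wells containing colony-forming cells could look empty, and a comparison of progenitor frequencies would need every well replated.

But that does harm only if the overlooked clones belong in the answer. Our histologist needs structures that can be seen and picked on day 7. An invisible clone supplies none, however many progenitors it holds.

I'll therefore inspect the plates on day 7 under the same dissecting microscope, divide wells with a pickable organoid by wells seeded, and choose the higher yield. I'll label the result as visible organoid formation, with no replating needed.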